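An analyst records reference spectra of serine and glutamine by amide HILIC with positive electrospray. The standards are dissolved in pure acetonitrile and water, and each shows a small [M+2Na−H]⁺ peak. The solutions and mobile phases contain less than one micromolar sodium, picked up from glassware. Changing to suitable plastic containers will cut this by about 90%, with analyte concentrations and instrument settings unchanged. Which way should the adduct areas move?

Start with the amount injected, n. A fraction R reaches the source, a fraction E of that becomes ions, and a fraction f of those ions appears as [M+2Na−H]⁺. The area is therefore A = k × n × R × E × f, where k is an instrument constant. Dividing the new area by the old gives:

A₂/A₁ = (R₂/R₁) × (E₂/E₁) × (f₂/f₁).

Lowering sodium reduces f, so the area can rise only if another factor more than compensates. This can happen in plasma, where sodium exceeds a hundred millimolar and elutes as a strongly suppressing band. Removing most of it may raise E enough to enlarge the adducts of polar amino acids eluting afterwards.

These standards contain less than one micromolar sodium, far too little to create such a band. Both E and R stay essentially constant, which leaves A₂/A₁ ≈ f₂/f₁.

The ordinary prediction holds, and both adduct areas should fall. Change the containers, reinject and compare areas directly. Measure the size of the fall, since adduct formation need not be proportional to sodium concentration.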